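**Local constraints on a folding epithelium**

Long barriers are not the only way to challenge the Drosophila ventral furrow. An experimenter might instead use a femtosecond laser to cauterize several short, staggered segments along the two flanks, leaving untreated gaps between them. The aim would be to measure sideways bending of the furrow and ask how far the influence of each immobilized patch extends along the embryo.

Each segment in this design is a separate anchor, and its focal depth matters just as it does in a continuous row. In fly embryos, cautery at the junction of epithelium and vitelline membrane can restrain tissue for the duration of mesoderm invagination. Cautery 2–5 μm deeper gives an anchor that resists initially and then detaches. The distinction derives from laboratory practice rather than from a controlled comparison.

It is tempting to draw all the segments on one optical section and expose them together. The egg is curved, however, so a plane that meets the interface at one segment lies inside the cells at another. A furrow that straightens beside a released patch could then be misread as correcting its own course.

Before furrowing starts, locate the interface separately for each segment and refocus along its length. Record every 15–20 s, and examine a kymograph through each patch for detachment or tearing of the neighbouring ectoderm. Measure the reach of the constraints from frames in which all patches hold, and treat later shapes as responses to release.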